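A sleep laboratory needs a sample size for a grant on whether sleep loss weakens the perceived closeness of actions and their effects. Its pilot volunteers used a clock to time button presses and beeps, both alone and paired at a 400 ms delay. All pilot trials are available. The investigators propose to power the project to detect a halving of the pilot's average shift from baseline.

The target effect depends on what produced that shift. Let presses be sensed as A ~ Normal(bA, vA) and beeps as O ~ Normal(400 + bO, vO), using personal baseline biases and variances in milliseconds. Faithful reporting gives the null model.

If the other event is reported with probability p, press reports have density (1 − p)fA + p·fO, and beep reports the converse. Each mean then moves p(400 + bO − bA), about 12 ms at p = 0.03. The grant could thus be powered on mistakes.

If perception integrates the events, their discrepancy D = O − A has variance V = vA + vO + 10² under a causal link. With L its Normal(0, V) density and prior c, the link has probability q = cL/[cL + (1 − c)/250]. Observers adopt A + D·vA/V and O − D·vO/V with probability q, or blend them with the raw signals at weight q.

Fit all these models to each person's untrimmed, press-referenced trials, simulating 100,000 pairs for the integration likelihoods. Compare AIC, with differences under 2.5 tied. Decide beforehand to calculate effect size, variance and sample size both with and without people favoring false reports. If the answers diverge, the pooled mean is an unsafe basis for recruitment.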